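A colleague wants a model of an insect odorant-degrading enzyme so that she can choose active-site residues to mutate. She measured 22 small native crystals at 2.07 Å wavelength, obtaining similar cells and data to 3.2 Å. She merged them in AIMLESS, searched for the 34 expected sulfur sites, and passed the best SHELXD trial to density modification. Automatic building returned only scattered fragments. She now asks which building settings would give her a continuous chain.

Data like these are accumulated from many crystals because sulfur changes Friedel mates by only about 1%. Residual scaling errors can swamp that difference, leaving wrong sites and a map that no building settings can repair. She should therefore revisit the merge before building again or growing more crystals.

She should give all 22 consistently indexed, unmerged data sets to phenix.scale_and_merge, keeping Friedel mates separate. Its local scaling and anomalous weighting can recover signal that a conventional merge loses. If sweep lengths vary widely, setting minimum_datafile_fraction to about 0.05 keeps short sweeps in. Crystals with no individual anomalous correlation should stay unless they are truly non-isomorphous.

Next, she should run SHELXC on the new intensities, cut where d″/σ falls to about 1.3–1.4, and allow up to 10,000 SHELXD trials. A separate high group in CCall against CCweak, confirmed by density modification, would justify building the model and choosing mutations.

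Evidence for this approach comes from a single protein, so she should compare the anomalous statistics of both merges herself.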